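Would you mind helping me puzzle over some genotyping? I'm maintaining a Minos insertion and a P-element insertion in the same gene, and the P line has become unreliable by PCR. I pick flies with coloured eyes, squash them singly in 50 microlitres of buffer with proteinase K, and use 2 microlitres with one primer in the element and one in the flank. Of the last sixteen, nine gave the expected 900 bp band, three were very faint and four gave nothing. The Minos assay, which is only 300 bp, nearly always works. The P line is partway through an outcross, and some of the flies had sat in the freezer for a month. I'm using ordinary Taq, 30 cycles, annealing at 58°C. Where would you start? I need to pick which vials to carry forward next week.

I'd start with the PCR conditions and the squashes. Faint bands alongside blanks, with a reliable 300 bp assay, suggest that 900 bp is marginal from crude DNA. Inhibitors and degradation both hit longer products harder. A month frozen is normally harmless, though thawing and refreezing can matter.

Rerun the seven poor samples and two good ones, using 1 µl of neat extract and 1 µl of a 1:5 dilution in 25 µl reactions, with 35 cycles and a 60 to 90 second extension. Reheat the extracts at 95°C for five minutes first, since surviving proteinase K destroys Taq. Include a fresh fly from the original P stock, a background fly and water. In separate tubes, amplify an ordinary genomic fragment of about 900 bp from each extract.

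If dilution helps, it was inhibition. If the genomic control fails too, make fresh squashes, digesting for 30 minutes at 37°C before heating, and avoid pipetting debris. If even the fresh P fly is weak while its control is strong, replace the primer aliquots and try a gradient from 54 to 62°C.

A good control band with repeatedly no junction band means that the fly probably lacks your insertion. That is less likely, but possible during an outcross, because a second P element or a stray wild-type white allele also gives coloured eyes. A positive PCR internal to the element would point to a second insertion. Check whether the blanks share a vial or eye shade, and drop those families from the outcross if confirmed.

I'd also order a flanking primer today that gives a 250 to 400 bp product with your element primer, as that is probably the lasting fix. If it is delayed and squashes remain unreliable, use a column prep.

For next week, set up single carrier virgins with background males, let them lay for three or four days, then genotype the mothers fresh. If eye shades differ among females of the same age, include each, since your insertion could be the paler one. Carry forward three or four vials with clear positives, and hold the doubtful ones until retested. Any vials founded by your nine positives are already good candidates. A positive mother can carry two insertions, so if her offspring show more than one pigmented shade, keep separating and genotyping until only one remains.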